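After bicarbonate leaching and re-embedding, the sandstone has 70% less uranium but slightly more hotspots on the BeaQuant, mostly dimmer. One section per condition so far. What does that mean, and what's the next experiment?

It probably means the leach removed the accessible uranium and left resistant grains, which now stand out against a lower background. Hotspot number doesn't measure inventory, and with one section each, a slight increase may just be sampling variation. A count of 50 carries about ±7 from counting alone.

The shift toward dim spots has three plausible explanations:

- Residual grains were unmasked, or bright patches broke into smaller remnants. SEM-EDS should show zircon, monazite or partly dissolved uranium minerals.
- Re-embedding left pits or bubbles, which can give dim false spots in sections thicker than about 100 µm. Look for voids under the spots, then reseal, repolish below that thickness and carbon coat.
- Radium stayed behind or redeposited, since bicarbonate removes it poorly. Expect real activity with little uranium, often on iron oxides or barite.

First compare total background-subtracted counts per area per hour. A fall much smaller than 70% suggests retained daughters or spurious counts. Plot each spot's counts against time too. Real grains are steady, air pockets tend to rise for hours and then plateau, and dust discharges usually fade.

Next, image at least three polished sections thinner than 100 µm, leach them intact, rinse, dry and image them again without re-embedding or repolishing. Keep settings and duration identical, and allow three to four weeks for radon daughters to recover before the final run. Include a water-only control and an unleached piece that you simply re-embed.

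Steady spots at previously active positions indicate remnants, steady ones at new positions suggest redeposition, and extra spots in the re-embedded control implicate preparation.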